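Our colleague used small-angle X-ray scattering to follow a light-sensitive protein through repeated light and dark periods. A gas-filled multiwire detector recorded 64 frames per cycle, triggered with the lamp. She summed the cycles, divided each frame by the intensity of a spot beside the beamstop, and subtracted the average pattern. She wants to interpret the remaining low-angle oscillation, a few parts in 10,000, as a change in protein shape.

Reporting this now could credit the protein with the detector's own oscillation. Multiwire readout can modulate pixels in step with the frames, and a bright spot's modulation spreads along the wires to low angles. Subtracting the average preserves this, while dividing by the spot imposes it everywhere. She should drop that division, reduce the leakage, and measure protein and buffer with identical lamp cycle, trigger, frames and beamstop. On a common scale, she should remove each run's cycle mean, then subtract buffer from protein frame by frame. The size varies by detector, and her buffer run will show it.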